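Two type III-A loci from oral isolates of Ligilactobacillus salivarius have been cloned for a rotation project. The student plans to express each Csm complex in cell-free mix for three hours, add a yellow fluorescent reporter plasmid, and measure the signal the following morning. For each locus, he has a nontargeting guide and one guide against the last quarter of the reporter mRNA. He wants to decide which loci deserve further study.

Repression in extract depends on when the reporter arrives and where it is targeted, so an active Csm complex can leave fluorescence unchanged.

**1. Which change to his plan matters most?**

He should add all plasmids at time zero and begin reading immediately. Although expressing Cascade in advance strengthens its repression, doing so with Csm can abolish the effect. The reason is not known.

**2. Are his guides sufficient?**

No. His only target is late in the transcript and might fail with a functional complex. He should add several early targets whose flanks cannot pair with the crRNA tag. The positional preference is provisional, so keeping the late guide provides a useful check. A template-strand guide will test RNA specificity.

**3. How should he judge each locus?**

He should compute (targeting − blank)/(nontargeting − blank) after 16 hours at 29°C, using mix alone as the blank. Values consistently below one across three independent experiments, with the template-strand control near one, support activity in extract. A lack of repression is inconclusive and calls for other early targets.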